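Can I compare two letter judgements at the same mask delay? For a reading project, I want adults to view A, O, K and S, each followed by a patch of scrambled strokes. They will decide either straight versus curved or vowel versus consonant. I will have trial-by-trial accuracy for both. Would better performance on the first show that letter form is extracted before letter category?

Not by itself. A mask can hide items unequally. For practised observers viewing 1, 3, 7 and 9 under overlaid O, T and X, the straight digits suffer most, and the judgement grouping them typically wins. Your letters need checking.

Why does it happen? People probably answer "straight" when they see nothing, which benefits only shape. The evidence is partial, and shape may also need less information. Either way, your next step is the same.

At a middling delay, mix about 50 detection trials per letter with 50% blanks. Compare detection between each judgement's groups, adding trials until confidence intervals are narrow. Similar detection justifies identical settings.

If one group is harder, collect all three tasks across about seven delays. Fit accuracy as s+(1−s)g, where s = 1−exp(−(delay/α)^β) and g comes from one guessing rate per task. Share β, and give each letter and blanks their own α. Then refit with task α values replacing the letter ones. If letters win by over 10 AICc points, say visibility could account for the gap, without excluding a task effect. If not, offer no explanation.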